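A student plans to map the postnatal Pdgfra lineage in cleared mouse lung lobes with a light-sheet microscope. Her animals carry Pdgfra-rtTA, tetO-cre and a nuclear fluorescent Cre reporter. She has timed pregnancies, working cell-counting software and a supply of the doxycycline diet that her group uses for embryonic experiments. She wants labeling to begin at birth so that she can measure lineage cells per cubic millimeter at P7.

**Question 1. Is switching the mother's diet at birth a sound way to begin labeling?**

It is likely to leave many target cells unmarked. Newborns live on milk, which probably supplies too little doxycycline, and injecting the mother depends on the same route. Because the software counts only fluorescent nuclei, missed recombination would appear as low cell density, however good the imaging. The first dose should go directly into each pup.

**Question 2. What should she do between pregnancy and collection?**

She should provide ordinary food throughout gestation, since prenatal induction marks additional lineages, including some endothelium. At P0, she weighs every pup and gives one intraperitoneal injection of doxycycline at 100 mg/kg.

The volume in µL equals dose (mg/kg) × weight (g) ÷ concentration (mg/mL). For a 1.3 g pup and a 10 mg/mL solution in sterile saline, that is 100 × 1.3 ÷ 10, or 13 µL. She uses a 30-gauge or finer needle and inspects the site for escaping liquid.

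The mother then eats 625 mg/kg doxycycline chow from P0 to P7. The map will therefore show cells that expressed the driver during that week, together with their descendants.

**Question 3. How can she tell whether the map is reasonably complete?**

She should section a spare lobe from each pup in the first litter, stain for PDGFRα, and divide the number of double-positive cells by all PDGFRα-positive cells. Undosed mice of the same genotype should show only occasional fluorescent nuclei. Staining labeled cells for SM22α addresses fate and cannot reveal how many cells were missed.

If coverage is low, she should review her injection technique before piloting repeat doses. The benefit over diet alone is not well quantified, and poor milk transfer is a presumed cause, so a diet-only litter would show how much the route matters in her colony.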